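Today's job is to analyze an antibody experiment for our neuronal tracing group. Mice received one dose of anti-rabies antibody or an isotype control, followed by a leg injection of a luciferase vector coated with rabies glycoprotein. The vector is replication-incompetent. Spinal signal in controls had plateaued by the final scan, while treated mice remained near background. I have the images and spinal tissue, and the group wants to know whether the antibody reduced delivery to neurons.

The natural first move is to compare final spinal signal between groups. Is there any reason to distrust that here?

I would worry if the antibody were restraining a spreading infection. Virus can then keep multiplying in the leg, rebound two to three weeks after a lone dose, and kill even immunocompetent mice over two months after infection. That calls for months of observation and separate tests of each dosing time, although earlier is usually better. Labs' findings vary, so I would check those patterns in any such model.

But this vector cannot replicate. Each particle gets one chance to enter a cell, and no growing population is waiting for antibody levels to fall. The control plateau also tells me that expression has had time to develop.

I'll go ahead with the ordinary comparison. I'll draw identical spinal regions, subtract background, and report the difference in mean signal with a confidence interval, counting each mouse once. I'll state the detection limit too. The existing endpoint answers their question, and no extended follow-up is needed.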